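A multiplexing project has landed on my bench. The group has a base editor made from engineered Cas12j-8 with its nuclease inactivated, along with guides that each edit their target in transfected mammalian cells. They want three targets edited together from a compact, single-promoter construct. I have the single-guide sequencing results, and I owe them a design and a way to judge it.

The main decision is whether the guides need help getting out of the transcript. Biochemistry suggests they do, because Cas12j uses the same RuvC site for DNA cleavage and array processing. Designing around that could nearly double my insert for no gain, though. In HEK293T cells, spacers separated only by direct repeats give editing comparable to single guides, and dropping the 3′ HDV ribozyme reportedly leaves editing efficient.

My first construct will therefore contain only U6, three validated repeat-spacer units and a terminator. I'll confirm that our protein is the activity-enhanced version, since wild-type editors are weak regardless.

For controls I need each guide separately and all three plasmids pooled, at constant editor and total guide DNA. My readout is array editing divided by control editing at the same base. Matching the pool within replicate scatter means I keep the design. A shortfall shared with the pool suggests dose or competition. Only a shortfall unique to the array justifies rearranging it or trying processing elements.

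The evidence is slim, so I'll recheck for longer arrays, other cells or low-copy delivery. Success won't prove that the dead protein processes RNA.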